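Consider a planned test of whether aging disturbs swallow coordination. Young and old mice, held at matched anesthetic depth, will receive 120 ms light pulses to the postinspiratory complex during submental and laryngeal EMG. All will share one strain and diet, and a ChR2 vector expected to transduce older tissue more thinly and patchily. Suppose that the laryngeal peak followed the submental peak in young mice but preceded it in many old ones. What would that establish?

Greater sensitivity to anesthetic in old animals is the familiar concern, but depth is matched here. Less conspicuous is that the groups differ in how much of a circuit the stimulus can reach. Even a healthy coordinating network may deliver its outputs out of sequence when only partly recruited, so a defect of the trigger can pass for a defect of the subject.

In this case the poorer trigger belongs to the old mice. Sparse, uneven expression does not necessarily remove the submental response. It can excite both muscle groups with the laryngeal peak leading, in bursts that end within the pulse and lengthen with it. Incomplete engagement of the swallow generator is a possible cause. Although the pattern rests on little evidence, it matches the supposed result, and the investigator could report disordered swallowing in old age from events that were never swallows.

The result would therefore establish only that responses to light differ. To go further, record water-evoked swallows, which do not depend on the opsin. Normal order with water would point toward the stimulation. Next, replace the single pulse length with five from 40 to 200 ms, and regress burst duration on pulse duration. Swallows peak submentally first, outlast short pulses and give a slope near zero. Classify reversed bursts with a positive slope separately as atypical mixed responses, relate them to blind counts of transfected neurons on each side, and compare coordination between ages using true swallows only.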